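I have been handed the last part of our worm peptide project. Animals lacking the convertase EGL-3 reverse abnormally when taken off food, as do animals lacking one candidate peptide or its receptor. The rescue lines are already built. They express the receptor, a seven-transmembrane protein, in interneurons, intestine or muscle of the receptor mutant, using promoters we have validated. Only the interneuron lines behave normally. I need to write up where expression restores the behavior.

Could the protein be working somewhere other than where we expressed it? I would ask that of a convertase transgene, since those enzymes can sometimes rescue from distant tissues, possibly through secretion. Reports differ between labs, so I would check with several tissues and tissue-specific removal. But these lines restore the receptor, which stays in the membrane of the cell that makes it. The usual reading holds. I will compare each line with its non-transgenic siblings and write that receptor expression in these interneurons is sufficient for normal reversals.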